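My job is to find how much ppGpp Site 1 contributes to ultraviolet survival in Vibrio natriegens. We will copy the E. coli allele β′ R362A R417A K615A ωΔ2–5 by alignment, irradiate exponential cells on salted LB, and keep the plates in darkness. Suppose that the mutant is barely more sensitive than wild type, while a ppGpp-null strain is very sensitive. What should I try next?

Most people would suspect that light-driven repair had erased the difference, but the plates will stay dark. What I have not established is that the thing I call inactive is inactive. Engineered off states often retain some function, and its effects get attributed to something else. In fly brains, a marker of neuronal output sites should be silent without its genetic driver, yet it can give stray staining, possibly by being expressed anyway, and so suggest outputs that are not there.

Here, a site that still worked a little would keep survival high, and I would wrongly go looking for redundant pathways. In E. coli, the allele we are copying came from low-resolution structures and leaves most of the guanine pocket. It understates the site's role, probably through residual binding, whereas β′ K615A I619A D622A Q623A approaches null sensitivity. For Vibrio, that is only grounds for suspicion.

Next, then, I would locate the equivalents of those four residues using the E. coli elongation complex structure and mutate them, leaving ω alone. I would titrate elongation complexes of wild type and both mutants against 0.1 µM radiolabeled ppGpp, spotting onto nitrocellulose and watching for precipitation above about 12.5 µM. If my suspicion is right, the first mutant should retain binding that the second loses. I would then repeat the survival curves beside the null, interpreting a weak phenotype only in a mutant shown to have lost binding.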